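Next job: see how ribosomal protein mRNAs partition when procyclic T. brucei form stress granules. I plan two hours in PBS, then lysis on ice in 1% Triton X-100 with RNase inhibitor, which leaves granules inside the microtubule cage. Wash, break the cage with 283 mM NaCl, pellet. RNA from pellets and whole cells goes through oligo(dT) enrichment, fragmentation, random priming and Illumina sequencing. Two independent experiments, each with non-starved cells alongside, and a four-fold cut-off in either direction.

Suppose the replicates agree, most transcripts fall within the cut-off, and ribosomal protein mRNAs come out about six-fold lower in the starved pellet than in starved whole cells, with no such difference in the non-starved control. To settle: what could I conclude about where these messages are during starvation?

Your comparison depends on oligo(dT) capturing these messages similarly in pellet and whole cells, so tail loss inside granules deserves a thought. Tails of very roughly 50–150 nucleotides would have to shrink below about 15–20 to escape capture. Two hours is long enough for deadenylation, but producing your result would require about five-sixths of the granule copies to lose their tails, specifically in this family, while their bodies survived and copies outside kept theirs. General shortening would largely cancel on normalisation, and deadenylated messages usually decay. Such selective storage of tailless RNA is much less likely than real depletion.

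The cage could also sort RNA by itself. Its gaps of a few tens of nanometres retain granules hundreds of nanometres across, while short, free messages might wash out more easily than long ones. However, your non-starved pellet shows no such bias, and most transcripts in the starved pellet stay within the cut-off. If short messages from other families also do, little of this concern remains.

You could reasonably conclude that ribosomal protein mRNAs are largely excluded from starvation granules relative to other mRNAs, and mostly remain outside them, presumably in the soluble cytoplasm. Their presence in starved whole cells means that wholesale degradation cannot explain the difference. The figure is relative: if 30% of the average message were recovered in granules, about 5% of these would be. It does not tell you whether the rest are being translated or sit in small, silent particles.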